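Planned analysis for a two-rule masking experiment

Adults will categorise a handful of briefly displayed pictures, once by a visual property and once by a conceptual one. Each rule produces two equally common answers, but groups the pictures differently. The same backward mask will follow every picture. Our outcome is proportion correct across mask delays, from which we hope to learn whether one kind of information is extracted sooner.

Titrating mean accuracy with uniform picture settings is customary, yet it leaves room for a false task difference. If the pictures most often erased belong together under one rule, an apparently empty display points to their answer under that rule alone.

Our main safeguard will be equal detectability. Beforehand, observers will report presence or absence, with half the trials empty, mask position jittered and delays intermixed. Each picture will receive its own d′, calculated as z(hit rate) minus z(false-alarm rate), per observer and delay. We will revise picture contrasts and retest until mid-range values converge, then lock the settings for both rules.

Any leftover advantage will be estimated as (c − 0.5)(b − a)/2, with a and b the categories' probabilities of being seen and c the rate of guessing the first when nothing is seen. We will continue adjusting unless this is well below the predicted effect.

Because the safeguard remains unproven, we will also measure detection in the final sessions and examine picture-level errors before attributing any gap to processing speed.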